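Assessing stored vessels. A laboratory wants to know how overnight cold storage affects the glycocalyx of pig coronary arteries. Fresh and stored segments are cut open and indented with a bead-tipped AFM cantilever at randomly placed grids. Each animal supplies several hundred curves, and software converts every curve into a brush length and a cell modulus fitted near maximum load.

Classify the curves before averaging. Excised endothelium has covered and bare patches, and the model misreads bare cells, which often stiffen with depth, as stiff cells with short brushes. Pooling therefore disguises lost coverage as thinning.

Fit a two-component Gaussian mixture to log modulus and log length. Report each animal's fraction of curves in the long, soft cluster as coverage, and take the geometric mean length from that cluster alone. This approach rests on limited mouse evidence, so confirm that the clusters are distinct and form patches when mapped.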